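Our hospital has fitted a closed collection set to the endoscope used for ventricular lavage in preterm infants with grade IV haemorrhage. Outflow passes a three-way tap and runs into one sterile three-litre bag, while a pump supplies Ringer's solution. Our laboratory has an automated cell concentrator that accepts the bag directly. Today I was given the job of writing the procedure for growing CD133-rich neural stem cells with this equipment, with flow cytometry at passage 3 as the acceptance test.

The single bag is what catches my attention, because it mixes the original ventricular fluid with every later wash. Undiluted bloody cerebrospinal fluid should grow into a culture in which about three cells in five carry CD133. For washings, I would expect closer to a quarter, even after expansion. The blend would probably be less pure, and the concentrator cannot separate the fluids again. I need to take my sample at the tap.

1. With the pump off and no Ringer's yet delivered, I will have the surgeon draw gently from the tap into a 50 mL syringe. The outflow line must be free of priming fluid. We will cap and label this first draw before opening the route to the bag.
2. I will take it straight to the laboratory, as transport conditions are unsettled, and pellet it on its own for 10 minutes at 370 × g. The erythrocytes can stay.
3. My resuspension medium will be DMEM/F12 plus N2, B27, nonessential amino acids and antibiotics, with heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL.
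4. I will test a few initial densities on poly-L-ornithine/laminin and refresh the medium at 24–48 hours, when small clusters should be appearing.
5. Later passages will start at 12,000 cells/cm², and I will schedule around a four-day doubling time.
6. At passage 3, I will measure CD133 and confirm that CD45 is absent. I also want widespread SOX2, nestin and NKX2.1, with little PAX6. I will not reject a culture for CD34 alone. Magnetic CD133 sorting can follow if purity is insufficient.

The bag can supply an independent reserve culture. Support for favouring the first draw comes from very few patients, and I have not verified it with this equipment, so I will compare syringe and bag cultures from each early donor at the same passage.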